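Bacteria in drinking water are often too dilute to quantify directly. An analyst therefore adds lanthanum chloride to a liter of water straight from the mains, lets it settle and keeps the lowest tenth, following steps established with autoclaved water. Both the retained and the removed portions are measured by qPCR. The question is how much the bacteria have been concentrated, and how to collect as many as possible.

Suppose flocs carry down a fraction p of the cells, while the rest remain evenly suspended. The lowest tenth then holds E = p + 0.1(1 − p), measured as its target copies divided by those in both portions. Thus E = 0.1 means no capture, which can happen in non-autoclaved water despite success after autoclaving.

To raise p, dissolve sodium bicarbonate to 20 mM before adding lanthanum chloride to 0.2 mM. Missing alkalinity is the probable, unproven explanation, and shifting pH between 7 and 9 does not help. The gain is species-dependent, so measure E for each target.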